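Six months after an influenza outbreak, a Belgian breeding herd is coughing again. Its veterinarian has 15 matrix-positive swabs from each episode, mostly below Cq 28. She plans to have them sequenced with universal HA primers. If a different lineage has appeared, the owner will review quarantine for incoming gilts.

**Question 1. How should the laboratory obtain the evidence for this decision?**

Amplify both sets with a pool containing one primer pair per circulating swine lineage. Design these from separate, up-to-date European alignments of pandemic H1, human-like H1, avian-like H1 and H3. Aim for 180–230 bases spanning the cleavage site, with close 3′ matches and only occasional degenerate bases. Use each primer at 0.2 µM in one-step RT-PCR, then purify, sequence and assign the products against references.

**Question 2. Why might the original plan mislead the owner?**

Universal primers proven mostly on bird influenza can fail on the bulk of European pig swabs, strong ones included, probably because they bind poorly. A newly arrived lineage could sit among the failures while the few readable samples suggest that nothing has changed. The pool itself has had limited testing, so include a known positive for each lineage.

**Question 3. What can the comparison establish?**

A lineage found only in the second episode supports a new introduction, although earlier sampling could have missed it. Finding the same lineage twice cannot separate persistence from reintroduction. That finer comparison requires longer sequences.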